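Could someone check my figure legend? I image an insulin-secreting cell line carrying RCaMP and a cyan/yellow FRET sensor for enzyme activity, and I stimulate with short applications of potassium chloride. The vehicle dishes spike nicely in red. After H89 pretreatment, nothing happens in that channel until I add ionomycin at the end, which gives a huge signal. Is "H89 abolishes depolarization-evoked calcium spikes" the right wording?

That legend could declare real spikes absent. Ionomycin floods cells with calcium, whereas a rise from 50 to 150 nM might span only 2% of an early RCaMP's range. The higher-affinity YC-Nano50 would move through roughly 40% of its own.

Transfect parallel dishes with YC-Nano50 plus RCaMP, leaving out your spectrally overlapping FRET sensor. Repeat your stimulation in vehicle, where both should respond, and in H89. If the yellow/cyan ratio still rises and recovers with each application, beyond buffer-only changes, write "Spikes persisted in parallel cells but were undetected by RCaMP."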